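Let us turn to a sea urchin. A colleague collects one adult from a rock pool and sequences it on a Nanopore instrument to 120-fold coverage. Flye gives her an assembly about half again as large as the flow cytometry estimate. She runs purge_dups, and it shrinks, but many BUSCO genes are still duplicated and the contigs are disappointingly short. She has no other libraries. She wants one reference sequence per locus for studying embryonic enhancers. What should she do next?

She should use the contigs that were purged to decide which reads to throw away, and then assemble again.

Think about what the assembler saw. Wherever the urchin's two haplotypes differ enough, the graph forks, so the locus comes out twice and the contig breaks. Purging deletes a spare copy, called a haplotig, but the break stays. Take away that copy's reads, and the assembler can go straight through.

Here is the procedure. Write down the draft's size, contig N50, and complete and duplicated BUSCO percentages. Flag haplotigs with purge_dups. Align the current reads with LAST and last-split, which places each segment uniquely. Leave the haplotigs in the target, because both alleles must compete for each read. Drop the reads that land on haplotigs, and keep everything else, even unaligned reads. For a split read, going by the majority of its aligned bases is sensible, though untested. Now run Flye from scratch. Go around again, saving and scoring each assembly, until no haplotigs are flagged.

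Look at the depth histogram and reset the cutoffs every time. Regions you have already filtered sit near half depth, so half depth alone no longer identifies a haplotig. She will have about 60-fold left there, which is enough. If half were too little, or she needed both haplotypes, this would be the wrong method. Its product is a mosaic.

Which round wins? Please don't assume it is the last. Take the best balance of long contigs and low duplication, rejecting any round that loses appreciable completeness. Judge that against the draft and related species under identical settings. Map the unfiltered reads back, expecting full depth outside hemizygous or very divergent regions, and then polish.

Experience with this comes from only a few tunicate assemblies, so she should check that the winner beats her once-purged draft.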